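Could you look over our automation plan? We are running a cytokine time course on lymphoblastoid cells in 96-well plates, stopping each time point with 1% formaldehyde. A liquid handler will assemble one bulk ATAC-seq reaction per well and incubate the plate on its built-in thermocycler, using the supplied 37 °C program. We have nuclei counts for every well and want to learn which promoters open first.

Reprogram the block to 55 °C for 30 minutes, without shaking. The default suits unfixed nuclei, which lose transcription start site enrichment when heated. Yours are crosslinked and should gain about 1.5-fold, so the default would sacrifice the promoter signal you want.

Because this is not widely validated, first run spare wells at each temperature and compare enrichment, mitochondrial share and reads in common peaks. Then lock one setting for every plate. Expect marginally thinner enhancer coverage, and book extra sequencing, because hotter reactions return more mitochondrial reads.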